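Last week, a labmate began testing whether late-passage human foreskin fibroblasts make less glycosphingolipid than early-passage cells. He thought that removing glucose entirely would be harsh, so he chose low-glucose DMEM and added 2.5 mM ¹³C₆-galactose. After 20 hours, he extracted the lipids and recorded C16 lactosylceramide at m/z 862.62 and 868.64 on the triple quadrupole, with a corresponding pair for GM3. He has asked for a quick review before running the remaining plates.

The remaining plates should be labeled in regular DMEM with 25 mM glucose. His compromise sounds gentle, but low glucose, like none at all, is reported to reduce incorporation markedly. Fibroblasts rely on glucose to fuel and supply lipid assembly, which may outweigh any dilution of the tracer. He should keep the galactose at 2.5 mM, avoid starving the cells, and sample both passages together at several points from 7 to 38 hours.

He also needs a transition from m/z 874.66 and the equivalent M+12 transition for GM3. Some labeled UDP-galactose becomes UDP-glucose, so roughly seven in ten labeled molecules, or more, carry two heavy hexoses despite abundant glucose. He should add M+6 and M+12, normalize to internal standard and protein, and look for a rise over time.

The size of the glucose effect is poorly documented, and this recipe is not a proven optimum. Spare wells labeled identically for 24 hours at 0, 5 and 25 mM glucose would let him judge it by both labeled amount and labeled fraction.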